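A hasty reader takes a high ALPS index, from brain MRI, to mean freer water movement alongside blood vessels. Yet nerve fibres crossing in the same direction also raise it, so people can score higher through their wiring alone.

In learning tasks, choosing the lower-valued option counts as exploration. After rewards reverse, however, that option is usually the old favourite, so creatures of habit score as explorers. Both scores admit a second contribution that more participants won't remove.

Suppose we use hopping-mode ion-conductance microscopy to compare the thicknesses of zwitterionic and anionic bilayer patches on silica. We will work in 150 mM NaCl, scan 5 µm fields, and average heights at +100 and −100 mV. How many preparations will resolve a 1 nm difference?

Thickness is our intended quantity, and headgroup charge corresponds to the fibres or the habit. In continuous-feedback imaging, the pipette stops farthest from nearly neutral surfaces and closer to those of either sign, a bias that survives averaging. Hopping mode is untested but should behave similarly, making the zwitterionic patches look relatively thicker. Replication would only make that false difference more convincing, so run a pilot first.

1. Image each lipid at both biases, allowing 2–5 minutes after switching.
2. Subtract the heights. The difference should track charge contrast almost linearly; do not treat their mean as thickness.
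3. Measure steps between stacked layers of the same lipid, and check them by atomic force microscopy at about 100 pN. Use that instrument alone if nothing stacks.
4. Calculate the number of preparations from the scatter of these measurements.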